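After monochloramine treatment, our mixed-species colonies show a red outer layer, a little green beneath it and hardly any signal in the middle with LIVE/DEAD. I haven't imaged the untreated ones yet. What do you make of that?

My best bet is that monochloramine damaged the outer cells, while the stains failed to reach the middle. Red indicates compromised membranes and green suggests intact ones, but the dark centre can't be scored as alive or dead.

Image untreated colonies of similar size next, with identical staining and settings. A dark centre there means the treatment isn't its cause. A red rim there suggests propidium iodide is staining extracellular DNA or cells that were already damaged. Include a control killed with 70% isopropanol, which should be red throughout if dye and light get through.

To test penetration, compare 15, 30 and 60 minutes in a generous volume of stain, and adopt the time at which the signal stops moving inward. If an XZ view instead shows steady fading with depth, suspect light attenuation and try a water immersion objective or cryosections. The centres could also be hollow or mostly matrix, so check reflection or transmitted light for material there.

Before staining, quench the monochloramine with sodium thiosulfate and rinse, since residual oxidant extends the exposure and may affect the dyes. Treat the controls the same way.

Before claiming a kill, disperse treated and untreated colonies and count them on R2A after about seven days. Membrane staining and culturability often disagree after chloramination, and any survivors may well be in that unseen core.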